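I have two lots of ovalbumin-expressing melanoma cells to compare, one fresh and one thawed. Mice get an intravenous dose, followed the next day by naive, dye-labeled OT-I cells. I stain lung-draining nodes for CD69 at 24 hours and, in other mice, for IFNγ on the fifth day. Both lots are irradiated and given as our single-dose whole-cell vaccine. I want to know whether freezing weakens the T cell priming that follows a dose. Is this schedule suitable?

Keep the next-day transfer and compare the lots side by side at equal cell doses. That timing misleads when it stands in for an established tumor. Settled lung nodules tend to activate naive CD8 cells without making many IFNγ producers, whereas a fresh injection primes well, probably because it contains dying cells. Your material is an irradiated vaccine, so the response to the injection is exactly what you want to measure. You need no staggered tumor cohorts or invasion assays.

Randomize mice to fresh cells, thawed cells or buffer, and use one OT-I preparation throughout. Match irradiation and washing between lots. At the five-day harvest, restimulate with peptide for five hours in the presence of a secretion inhibitor, then record the percentage and number of donor cells making IFNγ. Report the thawed-to-fresh ratio with its confidence interval against a margin chosen beforehand.

Laboratories do not all see the same early response, so check that your fresh lot clearly exceeds buffer. Repeat with independent preparations before attributing any difference to freezing.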